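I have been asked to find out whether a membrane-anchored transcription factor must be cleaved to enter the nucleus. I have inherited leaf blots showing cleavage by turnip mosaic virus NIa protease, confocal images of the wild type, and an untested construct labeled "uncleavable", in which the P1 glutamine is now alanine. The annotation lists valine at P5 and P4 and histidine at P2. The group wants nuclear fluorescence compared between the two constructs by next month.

First I must reread the mutant site with the cut moved one or two residues each way. One step upstream, the P5 valine becomes P4 and the introduced alanine becomes P1′, just after the cut. NIa favors both, so this construct might still release the factor, and I would wrongly call nuclear entry independent of cleavage.

I will change both P2 and P1 to alanine and rescan. This escape is inferred from just one protein, so before imaging I will tag both ends and check for fragments with active and inactive protease.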